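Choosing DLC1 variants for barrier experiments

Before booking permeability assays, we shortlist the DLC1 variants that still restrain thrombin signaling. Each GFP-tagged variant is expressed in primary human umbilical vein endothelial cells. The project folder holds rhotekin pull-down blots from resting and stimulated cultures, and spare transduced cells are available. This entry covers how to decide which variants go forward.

1. Do not reject variants on pull-downs, because DLC1 can block Rho at the basal membrane while total RhoA-GTP stays high.
2. Coexpress dT-2xrGBD, which relocates to endogenous active Rho, and use total internal reflection fluorescence microscopy to isolate that membrane.
3. Record through thrombin addition. Divide background-subtracted footprint intensity by its prestimulus mean, since sensor expression varies.
4. Include GFP alone and catalytically dead DLC1, because the mutant may act as a dominant negative.
5. Advance variants whose traces stay flat at about two minutes while both controls rise, which indicates inhibition.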